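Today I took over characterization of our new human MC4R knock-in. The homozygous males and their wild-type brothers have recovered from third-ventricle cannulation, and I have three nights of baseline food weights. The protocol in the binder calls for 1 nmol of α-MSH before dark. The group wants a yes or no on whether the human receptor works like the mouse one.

Would a sluggish receptor fail this protocol? Probably not, since even 200 pmol can push one to a full response. I need a dose that only just works reliably in the wild-type brothers. About 40 pmol is a tentative guess, which I will check in threefold steps. Both genotypes will then get vehicle, that dose, and five times as much α-MSH. A genotype-by-dose interaction, with knock-ins lagging only at the bottom dose, would mean lower sensitivity. If everyone responds maximally, I will dilute further before answering yes.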